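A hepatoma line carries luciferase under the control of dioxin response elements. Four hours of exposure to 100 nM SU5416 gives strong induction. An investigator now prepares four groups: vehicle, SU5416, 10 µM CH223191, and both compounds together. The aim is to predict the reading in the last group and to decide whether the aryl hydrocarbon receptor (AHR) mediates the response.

Question 1. What is the usual prediction, and why does it fail?

Most people expect a hundredfold antagonist excess to erase the signal. That ignores potency and ligand selectivity. SU5416 may be saturating at 100 nM, and CH223191 opposes it poorly. Expect a reading near SU5416 alone and far above vehicle.

Question 2. How should the antagonist be calibrated?

First establish the agonist's time course and dose response. Titrate the antagonist against fixed SU5416, using 1 nM TCDD as the control for blockade. Then titrate SU5416, including doses below its EC50, with and without 10 µM antagonist. Compute retention as (combination − antagonist alone) / (agonist alone − vehicle), with a confidence interval. This check matters because the evidence comes from short hepatoma assays, and other laboratories' findings are mixed.

Question 3. Would high retention rule out AHR?

No, because SU5416 requires both AHR and its partner ARNT despite resisting the antagonist. Compare AHR-deficient cells with wild-type or receptor-restored cells, and confirm using ARNT-deficient cells or competitive binding. Induction that disappears without the receptor and returns with it demonstrates dependence.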